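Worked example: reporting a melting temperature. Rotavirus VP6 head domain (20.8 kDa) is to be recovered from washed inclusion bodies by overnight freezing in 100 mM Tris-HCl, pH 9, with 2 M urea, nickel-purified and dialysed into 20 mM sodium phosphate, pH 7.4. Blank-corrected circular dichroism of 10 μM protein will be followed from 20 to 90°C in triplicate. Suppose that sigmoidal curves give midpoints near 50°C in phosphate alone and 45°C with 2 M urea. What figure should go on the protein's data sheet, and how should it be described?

A melting temperature belongs to a protein in a particular buffer, so the two midpoints describe different conditions and should not be averaged. The value in phosphate alone is the natural reference.

Could the urea used for extraction have left the protein unfolded before the measurement began? For that to matter, 2 M urea would have to disrupt the domain substantially, and the damage would have to persist after its removal. This is a mild concentration compared with the 6 to 8 M normally used for full denaturation, and dialysis reduces it to a negligible level. The curves also address the question directly. An already unfolded protein would show a gradual drift in signal, whereas this one undergoes a cooperative transition even with 2 M urea present. With a midpoint of 45°C in urea, it should be predominantly folded at room temperature. The 5°C decrease is the modest destabilisation expected when a little denaturant is added to a folded domain.

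The midpoint is conventionally called apparent because a heating scan alone does not establish reversible equilibrium unfolding. The actual heating rate, monitoring wavelength and standard deviation of the three runs should accompany it.

The data sheet should read: "The apparent melting temperature is approximately 50°C, measured by circular dichroism from 20 to 90°C with 10 μM protein in 20 mM sodium phosphate, pH 7.4 (n = 3). It falls to approximately 45°C in 2 M urea."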